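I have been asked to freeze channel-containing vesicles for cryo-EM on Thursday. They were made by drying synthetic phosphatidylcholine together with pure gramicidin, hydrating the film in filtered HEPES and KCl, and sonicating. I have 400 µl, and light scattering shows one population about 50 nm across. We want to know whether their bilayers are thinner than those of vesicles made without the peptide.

Does this need another purification before it goes on grids? Sonicated vesicles carrying a channel make me think of preparations from cells, which can image badly even after affinity capture and long washes. The likely reason is that leftover proteins, release protease and small fragments raise the background. With such a sample, I would run a size-exclusion column and freeze the void peak.

These vesicles, however, came from synthetic lipid, a pure peptide and filtered buffer. No lysate or protease has ever been in the tube, and gramicidin is so hydrophobic that it stays with the membrane. A column would have essentially nothing to remove, and it would dilute my sample.

I will therefore freeze them as usual. I will glow-discharge holey carbon grids, apply 2.5 µl, try a few blot times and plunge into liquid ethane. If the holes are sparsely occupied, I will concentrate the sample or try a continuous carbon support. The peptide-free vesicles will get the same handling and imaging settings so that the thickness measurements are comparable.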